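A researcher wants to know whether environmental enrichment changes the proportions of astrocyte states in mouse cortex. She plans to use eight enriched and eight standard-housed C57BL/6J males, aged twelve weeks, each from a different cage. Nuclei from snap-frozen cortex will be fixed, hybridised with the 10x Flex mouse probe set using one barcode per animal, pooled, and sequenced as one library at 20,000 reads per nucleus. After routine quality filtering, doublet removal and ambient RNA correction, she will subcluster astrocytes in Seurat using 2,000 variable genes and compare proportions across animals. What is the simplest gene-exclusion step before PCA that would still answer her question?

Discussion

A gene is worth excluding only if it reaches the count matrix, varies for an irrelevant reason, and is influential enough to move astrocytes between clusters. The usual candidates can be tested against those conditions.

First consider ribosomal protein genes and abundant nuclear noncoding transcripts, which often shape components in poly(A)-based data. Flex counts ligated probe pairs, so an RNA without a probe is invisible however plentiful it is. The standard panel concentrates on protein-coding genes and omits the ribosomal protein families, leaving such a filter almost nothing to remove.

Mitochondrial transcripts can be detected, and in a nuclear preparation they arrive through adhering cytoplasm or free RNA. Neuronal and myelin transcripts travel the same way. However, quality filtering, doublet removal and ambient correction already address these routes. At most thirteen mitochondrial protein-coding genes could enter the 2,000, and after that cleanup they are unlikely to define a state. Deleting neuronal genes wholesale would also discard some that astrocytes really express.

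Next come immediate early and stress genes, commonly removed because warm enzymatic digestion induces them. This cortex is snap-frozen and its nuclei fixed, so there is little opportunity for that response. Variation in Fos and related genes is more likely to have existed in the living mouse, and could be part of the effect of enrichment. Removing them might erase a state she wants to count.

Finally, sex-linked genes cannot separate males from females in an all-male cohort, and there is no library batch signature to remove, since sixteen barcodes accommodate all sixteen animals in one pool. Residual differences between preparations belong in the variation among animals, which her comparison of eight independent cages per group already uses.

The simplest adequate choice is therefore to exclude no additional genes. She should select the 2,000 variable genes within astrocytes, run PCA and compare per-animal proportions as planned. It is very unlikely that a standard exclusion list would improve her answer.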